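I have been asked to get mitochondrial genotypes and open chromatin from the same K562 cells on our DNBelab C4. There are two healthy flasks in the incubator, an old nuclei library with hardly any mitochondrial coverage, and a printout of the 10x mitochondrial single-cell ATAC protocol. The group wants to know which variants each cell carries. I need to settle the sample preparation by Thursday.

I need whole cells, but I won't copy the printout's formaldehyde step. On C4 it leaves mitochondrial fragments below roughly a fifth of the library, possibly because crosslinks obstruct PCR inside droplets. I'll fix washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice, wash in cold PBS, permeabilize with 0.1% NP-40, and wash before tagmentation. That should lift the share above half and improve transcription start site enrichment. The evidence is limited, so I'll check both measures in a small run first.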